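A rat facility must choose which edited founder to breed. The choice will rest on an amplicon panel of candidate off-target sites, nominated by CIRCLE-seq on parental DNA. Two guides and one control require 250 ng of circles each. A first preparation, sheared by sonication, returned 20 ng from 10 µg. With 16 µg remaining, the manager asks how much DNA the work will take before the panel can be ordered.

Try enzymatic fragmentation before sampling more rats. Fragments survive only with adapters on both ends. If each end ligates independently with probability p, recovery r is proportional to p². Required input is 750 ng/r, so threefold better ligation cuts it ninefold. The apparent requirement of 375 µg therefore holds only at the present recovery. Sonication may lower p by damaging ends, although that explanation is untested and the gain is uncertain. Digest 4 µg of EDTA-free DNA to 300 bp, make circles, and measure r as output over input. At 5%, 15 µg covers everything.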